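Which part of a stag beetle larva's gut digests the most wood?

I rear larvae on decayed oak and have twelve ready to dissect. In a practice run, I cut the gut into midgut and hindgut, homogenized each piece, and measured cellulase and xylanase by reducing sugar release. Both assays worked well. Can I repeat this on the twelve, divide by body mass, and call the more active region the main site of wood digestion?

Assay each region's contents separately from its wall. Midgut wood lies inside the peritrophic membrane, probably beyond the reach of tissue enzymes. These can account for most midgut activity, while hindgut activity is mostly luminal, so homogenizing everything can reverse the ranking. Dividing by mass won't help.

Slit each segment in cold buffer, opening the membrane too, and rinse without scraping. Extract the contents, including the wood particles, and compare luminal totals per gram of larva. Evidence for reversal is thin and species differ, so assay the walls to check your own split.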